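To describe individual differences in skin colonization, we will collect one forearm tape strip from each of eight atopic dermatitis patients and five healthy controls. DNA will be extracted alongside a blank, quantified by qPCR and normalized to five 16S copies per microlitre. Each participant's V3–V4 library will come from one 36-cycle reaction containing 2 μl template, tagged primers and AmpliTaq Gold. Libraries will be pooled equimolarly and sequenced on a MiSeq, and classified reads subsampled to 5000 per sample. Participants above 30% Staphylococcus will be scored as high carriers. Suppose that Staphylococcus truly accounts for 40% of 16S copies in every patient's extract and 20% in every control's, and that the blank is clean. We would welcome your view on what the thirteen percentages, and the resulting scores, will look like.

The number to work from is how many molecules enter each PCR. Two microlitres at five copies per microlitre is about ten 16S copies, varying by roughly three between tubes. A patient's reaction therefore receives on average four Staphylococcus copies and a control's two. Amplification can make a good-looking library from these, but 5000 reads only remeasure that tiny draw.

For the scores to be dependable, sampling noise would need to be well below the ten points separating each group from your cutoff. With ten molecules, the standard deviation is roughly 15 percentage points for patients and 13 for controls, against under one point from read sampling. Uneven early amplification will widen this further. Reagent DNA could also compete at this input, although your clean blank makes that a lesser concern. It says nothing about the sampling loss.

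I would expect patients to scatter from roughly 15% to 65% and controls from zero to about 40%, with only a handful of sequence types dominating each library. Each patient has roughly a 70% chance of scoring high and each control roughly 20%. Typically, then, five or six patients and about one control will be called high carriers, with three or four of the thirteen misclassified. The group means will probably still differ in the right direction, but the apparent individual differences within groups will be artefacts. I would avoid diluting to five copies per microlitre and put at least several hundred, ideally a thousand, copies into each library, concentrating extracts or collecting more skin material where necessary.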